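How often does a reagent stick to its assigned task? Today I read that an azidocoumarin, intended for click chemistry, can at millimolar concentration react directly with a protein's reactive cysteine. Nitrogen leaves, and the mass spectrum gains an adduct even though no copper or alkyne is present.

I also read about a kinase used to phosphorylate a peptide fused to the binding protein 14-3-3. It probably phosphorylates the linker as well, which can then lie backwards in the binding groove and be modelled as the intended peptide. Both accounts involve an overlooked site that is open to attack, and a product nobody ordered.

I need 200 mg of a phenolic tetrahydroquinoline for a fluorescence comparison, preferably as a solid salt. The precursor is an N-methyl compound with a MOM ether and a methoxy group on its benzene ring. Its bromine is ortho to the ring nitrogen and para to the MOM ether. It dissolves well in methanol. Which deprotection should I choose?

Acid will be my kinase, the MOM ether its intended target, and the brominated carbon a possible stray site, activated by the donors around it. If that carbon reacts, I'll be assigning a mixture's fluorescence to one compound. The crystallographer can design away the linker serine, but I need my bromine, so the reagent must change.

On a related bromoaminocatechol ether, HCl both removes bromine and puts chlorine in its place. The proposed explanation is reversible bromination, in which case HBr would release only bromine, which can go back on. My fused ring is untested, so I'll start with 0.1 mmol in 1 mL of dry methanol at −60 °C and slowly add 30 µL of acetyl bromide. After 30 minutes cold and about 12 hours at room temperature, I'll evaporate to the hydrobromide. I'll scale up if LC-MS shows complete cleavage and no ions 78 or 44 units below the product.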